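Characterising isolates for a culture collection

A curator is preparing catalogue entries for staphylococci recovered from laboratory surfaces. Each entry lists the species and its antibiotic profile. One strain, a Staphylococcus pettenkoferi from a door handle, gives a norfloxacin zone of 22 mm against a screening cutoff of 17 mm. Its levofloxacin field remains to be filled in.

Judge a zone against what is normal for the species before inferring anything from it. S. pettenkoferi usually produces about 36 mm, which leaves room for a levofloxacin-resistant strain to fall to 22 mm without crossing the genus-wide cutoff. Leave the field open and determine the levofloxacin minimum inhibitory concentration, recording resistance above 1 mg/L (EUCAST version 15). Do likewise whenever this species passes with less than roughly 30 mm. That threshold is provisional, and it can be checked by plotting the collection's zones for this species against measured concentrations.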